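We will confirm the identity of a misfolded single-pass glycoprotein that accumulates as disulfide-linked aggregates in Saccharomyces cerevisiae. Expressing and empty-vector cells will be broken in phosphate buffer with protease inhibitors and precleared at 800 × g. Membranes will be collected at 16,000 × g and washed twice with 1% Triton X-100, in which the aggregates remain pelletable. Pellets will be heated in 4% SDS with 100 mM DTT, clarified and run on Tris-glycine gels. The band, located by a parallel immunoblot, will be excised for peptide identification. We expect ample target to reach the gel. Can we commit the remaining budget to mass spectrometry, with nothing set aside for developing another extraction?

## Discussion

I would follow the target through each step to see where it could be lost. The 800 × g spin may remove some along with unbroken cells and nuclei, but much of the yeast endoplasmic reticulum should stay in suspension and then sediment at 16,000 × g. Triton washes would ordinarily threaten a single-pass protein, but you already know these aggregates remain pelletable, so the washes should enrich it.

The step that matters most is clarification after heating, because anything still insoluble would be discarded there. Your aggregates are held together by disulfides and presumably hydrophobic contacts, and 100 mM DTT with hot 4% SDS attacks both. Aggregation on heating is mainly a problem for very hydrophobic proteins with many membrane spans, so it is a small risk here. Nothing you describe suggests amyloid or covalent attachment to the cell wall. If your phosphate buffer is the potassium salt it could precipitate dodecyl sulfate, but carryover in a drained pellet should be minor relative to that much detergent.

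Once the protein is on the gel, glycosylation may broaden the band and hide some peptides from a standard search. Identification needs only a few good unmodified peptides, though, and most glycoproteins supply those. Other yeast proteins will comigrate, but mass spectrometry handles such mixtures routinely, and the empty-vector sample provides the comparison. Your parallel immunoblot will also show whether the target entered the resolving gel before you submit a slice.

I see no specific reason to expect this extraction to fail, and I am fairly confident that enough protein will reach the gel for identification. Go ahead as planned and commit the remaining budget to mass spectrometry.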